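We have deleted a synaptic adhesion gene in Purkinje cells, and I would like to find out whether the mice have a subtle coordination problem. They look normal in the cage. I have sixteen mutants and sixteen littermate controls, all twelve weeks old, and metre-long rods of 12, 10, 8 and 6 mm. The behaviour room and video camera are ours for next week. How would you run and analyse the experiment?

Most people would start by comparing mean crossing times on one rod. That can miss a mild deficit, because mutants unable to walk it may crawl over at about the control pace.

Confirm with controls that your rods range from easy to demanding. Give two days of training, then film three trials on each, from 12 mm downward. Use them all, as a difference could be limited to 10 and 8 mm or appear only at 6 mm.

The essential step is blind classification of every trial under rules written beforehand. Walking means paws on top and abdomen clear. Crawling means dragging the abdomen or clasping the rod. Falling, jumping or needing rescue means failure. Calculate walks divided by attempts for each mouse, retaining failures. At each diameter, compare how many mice mostly walked using Fisher's exact test, requiring p below 0.0125.

Next, report times and hindlimb slips over the central 70 cm by style. Because labs disagree on whether crawling hides impairment, check whether your crawls take longer than walks on the same rod. More crawling at similar times supports a masked deficit, provided weight and wire hanging do not explain it. Seek confirmation in ladder step patterns.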